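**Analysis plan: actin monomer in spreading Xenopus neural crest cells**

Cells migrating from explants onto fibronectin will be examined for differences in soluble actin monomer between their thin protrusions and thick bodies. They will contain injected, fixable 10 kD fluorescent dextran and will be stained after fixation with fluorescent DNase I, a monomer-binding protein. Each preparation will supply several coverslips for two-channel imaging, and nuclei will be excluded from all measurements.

**Primary measure.** We will divide background-subtracted DNase I intensity by background-subtracted dextran intensity in each region, correcting for thickness.

**Required control.** This ratio includes any staining that does not represent soluble monomer. In cultured Aplysia growth cones, the thin periphery loses most of its staining on live detergent extraction, whereas the thick center loses proportionally less. Whether neural crest cells behave similarly is an open question. If they do, retained signal in the body could obscure enrichment in protrusions, so we will measure retention by region.

**Preparation.** One coverslip will be fixed for 20 minutes in 4% formalin in an amphibian-strength buffer and then permeabilized. A sister will be extracted alive for 3–5 minutes, washed once in PIPES-based buffer and fixed for 20 minutes in that buffer containing 4% formalin.

The extraction solution will be adapted to amphibian osmolarity from this roughly 1000 mOsm formulation: 1% Triton X-100, 100 mM PIPES (pH 6.9), 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, about 20% sucrose, about 10 µM phalloidin, 10 µM Taxol and about 10 mg/mL BAPTA.

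**Calculation.** Both coverslips will receive 5 µg/mL fluorescent DNase I and identical imaging. After background subtraction, each region's residual fraction will equal its mean extracted intensity divided by its mean fixed-first intensity. Any treatment that moves organelles or changes filament number will get its own pair.

**Decision rules.** Small or equal fractions will leave the primary measure unchanged. Otherwise, we will publish them beside it and repeat with longer extraction and a detergent-resistant mitochondrial marker.

- A residual that continues to drop will not be subtracted, because washout may be incomplete.
- For a stable residual overlapping the marker, we will first try masking mitochondria in marker-labeled, fixed-first cells and recomputing the ratio.
- For a stable residual located elsewhere, we will list the source as unknown and confirm the gradient with a second monomer probe.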